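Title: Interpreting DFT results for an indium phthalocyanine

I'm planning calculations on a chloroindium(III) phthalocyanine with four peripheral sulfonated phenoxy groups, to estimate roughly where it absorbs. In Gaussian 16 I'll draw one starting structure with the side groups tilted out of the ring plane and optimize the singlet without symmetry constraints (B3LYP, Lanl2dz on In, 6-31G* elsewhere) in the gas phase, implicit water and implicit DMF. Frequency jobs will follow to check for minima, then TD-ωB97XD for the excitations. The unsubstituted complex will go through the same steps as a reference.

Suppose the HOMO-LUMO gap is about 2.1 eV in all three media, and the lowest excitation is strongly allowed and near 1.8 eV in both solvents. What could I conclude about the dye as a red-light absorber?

Converting first, 1.8 eV is about 690 nm, where we expect a metallophthalocyanine Q band, with two nearly degenerate components. The 2.1 eV orbital gap is a different quantity from a different functional, so we should not turn it into a wavelength.

Could our single starting geometry have set that answer? The orbitals involved lie mainly on the macrocycle, and the phenoxy groups perturb them weakly through the ether oxygens. Rotating those groups should move the excitation by roughly a few hundredths of an electronvolt. We would need about 0.2 eV to push it to the orange edge of the red, so conformation is unlikely to matter. The unsubstituted reference will show how small the whole substituent effect is.

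Now let's ask what the solvents do besides supplying a dielectric. Water or DMF can coordinate indium, and water may replace the chloride. That changes the axial ligand but preserves the ring chromophore, so we expect only a modest shift. The sulfonates' protonation and counterions are likewise minor influences on this transition in polar solvent.

Water also encourages the rings to stack, which a single molecule in a continuum cannot show. The charged sulfonates, axial ligand and out-of-plane indium oppose stacking without necessarily preventing it. Cofacial aggregates would broaden the band and move it to roughly 630 to 660 nm. That could matter greatly for fluorescence or photosensitization, but the absorption would still be red.

We can therefore conclude that the monomeric dye should be a strong red-light absorber, with a Q band near 690 nm, give or take roughly 40 to 60 nm for the method, and little dependence on bulk polarity between water and DMF. That meets our aim of a rough location, with a dilute DMF spectrum being the closest experimental comparison.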